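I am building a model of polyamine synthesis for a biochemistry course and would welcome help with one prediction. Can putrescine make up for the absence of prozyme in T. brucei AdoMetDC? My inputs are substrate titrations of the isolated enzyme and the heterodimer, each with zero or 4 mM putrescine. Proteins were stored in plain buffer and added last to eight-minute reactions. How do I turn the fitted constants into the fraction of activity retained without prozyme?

Ordinarily you would divide the two putrescine-stimulated efficiencies, but your numerator is probably too small. Putrescine activation appears to build gradually even at this concentration, and your reactions ended eight minutes after first contact. Full stimulation is around twentyfold for the isolated enzyme and slight for the heterodimer, so the errors will not cancel. Your model would overstate dependence on prozyme.

First, remeasure the inputs. Give each protein two hours at 37°C in closed tubes, with and without 4 mM putrescine, before it meets substrate. Initiate the titrations with warmed substrate, preserve the activator concentration and fit blank-corrected linear rates.

Alongside this, test several preincubation times from zero to three hours, because the recommended interval has little documentation behind it. The stimulated rate should flatten out, while the unstimulated rate reportedly stays put.

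Finally, divide the isolated enzyme's new stimulated kcat/Km by the heterodimer's. That gives the retained fraction at equal active-site concentrations, 4 mM putrescine and substrate well below Km. Rescaling the old constants will not work, since the shortfall is unknown.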